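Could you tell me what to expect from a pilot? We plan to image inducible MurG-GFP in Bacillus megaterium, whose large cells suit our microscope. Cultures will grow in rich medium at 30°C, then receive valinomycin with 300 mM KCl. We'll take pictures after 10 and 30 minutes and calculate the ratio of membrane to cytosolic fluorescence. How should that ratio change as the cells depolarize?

Your ratio summarises a protein's location as either on or off a surface. A measure like that overlooks movement within the surface. When a protein accompanies a particular domain, rearranging the domain can transform its distribution while barely changing how much is bound.

That matters because B. subtilis MurG tracks fluid membrane microdomains and apparently needs no potential to bind. I suspect your ratio will fall little, if at all, and it could rise if you measure membrane peaks. You might then decide that the drug had failed. I can't promise that B. megaterium behaves the same way, though. Even in B. subtilis the evidence is qualitative, and the explanation, that clustered MreB collects some of the domains, is only probable.

The pattern to look for is the one valinomycin gives there: the domains cluster, and MurG stays membrane-bound in large foci with smaller survivors, which become fewer over time. Treat near an OD600 of 0.3, at a dose that slows growth by 50–70% without lysis, and include a KCl control. Verify depolarization independently, and stain with DiIC12, which should show similar clustering.

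Add vancomycin and nisin samples, since both lipid II binders also produce large foci in B. subtilis. Then record large foci, small foci and cytosolic signal individually. If the patterns transfer, small foci should persist with valinomycin, disappear with vancomycin, and yield to cytosolic fluorescence with nisin.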